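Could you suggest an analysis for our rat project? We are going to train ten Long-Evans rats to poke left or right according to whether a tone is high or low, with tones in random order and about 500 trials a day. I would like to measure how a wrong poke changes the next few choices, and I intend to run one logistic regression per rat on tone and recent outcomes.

In mice making visual choices, that regression shows error repetition, likely from disengaged spells on one side, while engaged trials lean toward switching. Rats hearing tones may differ, so check. Look for positive error weights that stay flat across seven lags, or repetition that climbs over consecutive errors. If either appears, split trials by engagement, for instance with a hidden-state choice model (GLM-HMM), taking steep psychometric curves to mark engagement. Report each state's weights alongside the pooled fit. Conclude that rats switch only if the effect exceeds what identical processing produces in simulated state-switching rats with no history effects.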